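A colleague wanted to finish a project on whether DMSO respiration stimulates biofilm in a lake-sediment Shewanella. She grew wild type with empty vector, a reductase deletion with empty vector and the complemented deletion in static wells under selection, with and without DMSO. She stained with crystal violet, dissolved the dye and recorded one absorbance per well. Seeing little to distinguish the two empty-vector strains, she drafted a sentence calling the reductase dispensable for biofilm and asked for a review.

Every strain here carries a plasmid, including the reference. An empty vector can enlarge the ring at the air–liquid interface, whereas DMSO respiration may add biofilm mainly on the oxygen-poor bottom. Her extraction pooled both. If the bottom supplies fraction f of the untreated signal and it alone changes k-fold, the total changes by 1 + f(k − 1). A tripling would read as twofold at f = 0.5, but only 1.2-fold at f = 0.1. Her conclusion should wait for this repeat.

1. Add plasmid-free wild type and mutant, and run all five strains with and without DMSO. The new pair tests the gene and exposes any shift from the vector or selection.
2. Grow 200 µL cultures in detachable flat-bottom strips.
3. Stain, dry and photograph from the side and below. Score ring and bottom separately before solvent erases the distinction.
4. If rings dominate or differ between strains, place 50 µL of 30% acetic acid on the bottom, avoiding the walls. Cover for 15 minutes without shaking, then transfer it all into 50 µL of solvent in a fresh plate.
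5. Dissolve the wall stain in 250 µL for 15 minutes and transfer 100 µL.
6. Read both at 590 nm against identically processed blanks. Each amount is (absorbance − blank) × dilution factor × extraction volume, using 2 and 50 µL for the bottom, and 1 and 250 µL for the ring.
7. Compare DMSO responses between strains for bottom, ring and total, having chosen the primary measure in advance.

The split extraction is untested and needs a pilot. It should clear the bottom, spare the ring and give amounts that sum to whole-well extracts of parallel wells. Failing that, she should quantify the bottom by imaging. She should also confirm complementation by measuring dimethyl sulfide.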